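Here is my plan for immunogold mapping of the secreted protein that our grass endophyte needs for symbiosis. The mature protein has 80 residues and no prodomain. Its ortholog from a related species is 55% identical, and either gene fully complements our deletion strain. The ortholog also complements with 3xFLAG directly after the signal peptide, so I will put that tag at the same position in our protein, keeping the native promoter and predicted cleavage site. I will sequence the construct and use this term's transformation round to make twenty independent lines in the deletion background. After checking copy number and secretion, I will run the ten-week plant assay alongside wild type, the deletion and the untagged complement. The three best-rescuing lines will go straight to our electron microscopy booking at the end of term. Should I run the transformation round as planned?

Your checks cover most of the ways an individual line could mislead you. Sequencing catches construct errors, the native promoter and copy-number check limit overexpression, and independent lines separate insertion effects from the behaviour of the protein. With no prodomain and the cleavage site preserved, there is also little reason to expect processing to remove the tag.

How far does the tagged ortholog vouch for your fusion? It makes that position the best first choice, but the proteins differ at about 36 of 80 residues. Their ability to replace one another shows that they share a function, without showing that they have the same room beside their amino termini. A 3xFLAG tag adds 22 residues, more than a quarter of your protein's length, and is strongly acidic. It could hang harmlessly from one protein yet interfere with folding or cling to a basic binding surface on the other. Such a fusion might still be secreted normally.

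If that happens, all twenty lines will fail together. You would find out only after the ten-week assay, with the transformation round spent and the microscope booking upon you. Choosing the three best would not help, and might favour lines in which unusually high expression compensates for a damaged protein, making the gold distribution hard to trust.

I think your fusion is more likely to work than not, but twenty lines of one design buy little that ten would not. Ten should usually provide three usable lines if the protein is functional. A second design costs some cloning now, while leaving the size of the plant assay unchanged. It could fail too, but it gives you another chance against the one failure that replication cannot cover.

I would therefore split this round, making about ten lines with your planned tag and ten with the tag on a short flexible linker at the carboxyl terminus. Put both through your existing checks, and take lines to microscopy only if they rescue as well as the untagged complement.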